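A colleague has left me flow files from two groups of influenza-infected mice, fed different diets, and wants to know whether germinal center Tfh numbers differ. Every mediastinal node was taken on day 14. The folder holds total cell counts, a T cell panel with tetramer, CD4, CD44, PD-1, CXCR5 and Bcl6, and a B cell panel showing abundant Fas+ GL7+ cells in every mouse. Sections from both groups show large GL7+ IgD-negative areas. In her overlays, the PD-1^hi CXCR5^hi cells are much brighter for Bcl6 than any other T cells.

Ordinarily I would count PD-1^hi CXCR5^hi Bcl6-positive cells as GC-Tfh, and the weakness of that definition is that cells enter the gate before germinal centers (GCs) exist. Around days 6–7 of influenza, they hold only as much Bcl6 as the intermediate PD-1+ CXCR5+ population, so an early harvest gets mislabeled.

These nodes, though, all come from day 14, with GCs evident in both diet groups. The overlays also show the bright Bcl6 I expect from mature cells. There is no pre-GC sample here to misclassify, and the standard gate is appropriate. I will go ahead with it.

1. I will check compensation and acquisition quality, then select live, single CD4+ cells that are CD44^hi and tetramer-positive.

2. With the diet labels hidden, I will draw one PD-1^hi CXCR5^hi gate and apply it to every file. Its Bcl6-positive cells are my GC-Tfh cells.

3. For each mouse, I will express them as a percentage of antigen-specific CD4+ cells. I will also calculate the absolute number as (GC-Tfh events / live single-cell events) × viable cells in the node, since a diet could alter node size without changing the percentage.

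4. I will compare the groups with an effect estimate and confidence interval, using log counts if they are skewed. Every mouse will appear on the plot, and I will account for cage because cage mates share their food.

5. I will put the existing GC B cell data and a Bcl6 overlay beside the result, and state that the conclusion applies to day 14.

Laboratories have had mixed results on how Bcl6 changes within this gate over time. I will tell my colleague to check its intensity against GC formation if she ever adds an earlier harvest. The present question needs no additional staging experiment, so I can start counting.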